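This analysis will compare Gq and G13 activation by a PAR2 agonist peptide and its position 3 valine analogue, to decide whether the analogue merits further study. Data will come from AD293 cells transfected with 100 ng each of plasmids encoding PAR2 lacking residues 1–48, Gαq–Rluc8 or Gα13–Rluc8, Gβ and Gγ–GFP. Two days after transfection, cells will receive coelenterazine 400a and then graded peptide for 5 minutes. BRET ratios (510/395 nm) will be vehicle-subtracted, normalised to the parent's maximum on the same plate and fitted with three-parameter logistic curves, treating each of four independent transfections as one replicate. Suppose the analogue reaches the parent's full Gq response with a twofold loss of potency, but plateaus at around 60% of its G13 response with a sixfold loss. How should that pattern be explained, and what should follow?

Each sensor loses BRET as its G protein heterotrimer dissociates. The plateau and EC50 depend on receptor abundance and coupling efficiency as well as on the peptide, so each pathway will be judged against the parent. With the unit slope used in these fits, maximum divided by EC50 provides a measure of activity that largely cancels receptor reserve.

Reserve deserves consideration because a uniformly weaker agonist can look full in a well-coupled pathway and partial in a poorly coupled one. In that case, however, maximum divided by EC50 should fall by the same factor in both, with the larger potency loss in the pathway that keeps its maximum. Here the opposite occurs. Relative activity is 1/2, or 0.5, for Gq and 0.6/6, or 0.1, for G13, so reserve alone does not explain the pattern.

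The result will be read as roughly fivefold bias towards Gq relative to the parent, or about 0.7 log units, arising from a preferential loss of G13 activation. The valine substitution may favour receptor conformations that engage G13 less well, although these curves cannot establish the structural cause.

We will calculate ΔΔlog(Emax/EC50) for each of the four transfections and report its mean and 95% confidence interval. Provided that interval excludes zero, the analogue merits further study, starting with a time course and comparisons of inositol phosphate accumulation and Gq-independent RhoA activation in cells expressing native PAR2.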